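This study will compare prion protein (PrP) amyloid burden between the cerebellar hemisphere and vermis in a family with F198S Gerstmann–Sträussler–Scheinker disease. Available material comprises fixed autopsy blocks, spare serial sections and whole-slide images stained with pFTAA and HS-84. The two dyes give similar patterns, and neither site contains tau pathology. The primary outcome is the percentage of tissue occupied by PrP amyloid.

Thresholding the existing images is the natural first choice, but both dyes can miss F198S cores and label their periphery, probably amyloid-β (Aβ). Neither their agreement nor absent tau establishes that the signal is PrP. We will therefore segment cores on thioflavin S sections, verify them by adjacent mid-region PrP immunostaining, and remove rims identified by Aβ immunostaining. Burden will equal 100 × verified core area / sampled tissue area. Because evidence for this dye failure is sparse, we will record central and peripheral labelling separately for every donor and site.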